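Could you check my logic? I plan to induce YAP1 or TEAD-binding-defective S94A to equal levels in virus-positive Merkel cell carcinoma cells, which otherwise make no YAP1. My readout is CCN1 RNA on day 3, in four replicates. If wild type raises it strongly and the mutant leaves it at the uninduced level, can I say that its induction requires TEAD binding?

A disabled protein can mislead when its surviving interactions move the readout away from where absence would leave it. Drug-inhibited mTORC1, for example, lingers on lysosomes and possibly excludes proteins that arrive when starvation removes it. S94A has such a surprise too: it can raise T antigen, inflating the apparent repression by wild type.

But your claim concerns CCN1, an established TEAD target, and in the outcome you describe, having the mutant and having no YAP1 give the same value. There is no displaced baseline. Run the experiment as planned, and read that result as showing that CCN1 induction requires TEAD binding.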